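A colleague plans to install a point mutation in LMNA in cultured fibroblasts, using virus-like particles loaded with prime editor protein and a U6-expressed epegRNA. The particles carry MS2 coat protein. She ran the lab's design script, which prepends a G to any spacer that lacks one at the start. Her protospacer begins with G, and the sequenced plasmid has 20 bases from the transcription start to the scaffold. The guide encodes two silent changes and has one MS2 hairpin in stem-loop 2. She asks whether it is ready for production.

Go ahead with the construct as built. The script's rule would matter if the protospacer began with A, C or T, because it would then yield a 21-nucleotide spacer. With the small, brief editor dose that particles deliver, that overhanging G can cost roughly three- to fivefold in editing at some targets. Her protospacer supplies its own G, however, and sequencing shows that neither the script nor the vector added another. She already has a fully matched 20-nucleotide spacer with the start that U6 prefers, so there is no alternative version to build.

The rest of the design is also sound. Silent changes near the edit can help it escape mismatch repair, and one MS2 hairpin in stem-loop 2 suits these particles. She should leave it at one, since more can reduce editing.

The work can follow the usual course.

1. Produce and concentrate the particles, and measure their concentration by capsid ELISA.
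2. Treat replicate wells of fibroblasts across a range of doses, keeping some wells untreated.
3. Collect genomic DNA after about three days and sequence the LMNA amplicon.
4. Divide the number of reads with the correct edit and no indel by the number of all aligned reads.
5. Choose a dose that gives enough edited cells for the planned experiments.

Should editing be weak, ordinary troubleshooting applies. She can transfect separate wells with guide plasmid or editor plasmid one day before adding particles. Improvement with the guide alone would point to a shortage of guide. She could then measure loading by RT-qPCR, with primers spanning the spacer and 3′ extension, and normalize it to particle number. None of that needs to delay the first production run.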